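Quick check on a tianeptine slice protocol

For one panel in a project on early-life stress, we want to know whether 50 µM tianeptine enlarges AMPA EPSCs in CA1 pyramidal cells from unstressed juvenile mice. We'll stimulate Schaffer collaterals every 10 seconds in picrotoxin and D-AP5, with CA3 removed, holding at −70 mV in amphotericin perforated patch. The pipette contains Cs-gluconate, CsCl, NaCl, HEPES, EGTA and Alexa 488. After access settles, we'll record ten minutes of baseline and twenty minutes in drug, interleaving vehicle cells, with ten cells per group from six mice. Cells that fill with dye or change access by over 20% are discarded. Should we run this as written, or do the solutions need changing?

The pipette solution is where I'd most expect to lose this effect, since AMPA potentiation may depend on calcium and kinases. EGTA could interfere in whole-cell mode, but amphotericin pores pass small monovalent ions and exclude the chelator. They also retain ATP and GTP, so omitting those costs nothing. Caesium does enter and block potassium channels, which improves the clamp and suits a measurement of synaptic current. Chloride will partly equilibrate, but picrotoxin removes the GABA-A currents that this would alter.

Amphotericin can keep lowering access resistance, making EPSCs appear to grow, and the patch can rupture unnoticed. Waiting for stable access, applying the 20% limit and interleaving vehicle cells cover the drift. Alexa 488 is too large for the pores, so it will reveal rupture. Any DMSO from the amphotericin stock is present throughout in both groups.

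In the bath, tianeptine is also a mu-opioid agonist, and 50 µM is ample to engage those receptors on interneurons. Could disinhibition masquerade as a larger EPSC? With fast inhibition already blocked, and postsynaptic GABA-B currents suppressed by caesium, I see little room for that. A change in presynaptic GABA-B tone could alter glutamate release, but that would be a real change in the AMPA EPSC, and the panel makes no claim about mechanism.

D-AP5 excludes NMDA-dependent plasticity, which is appropriate for isolating AMPA transmission. Picrotoxin encourages bursting, but removing CA3 takes away its main source. Stimulation at 0.1 Hz shouldn't itself potentiate, and twenty minutes is reasonable for an acute drug effect to develop in a slice.

I'd run it as written, with the solutions unchanged. I'm confident that the design gives a fair test of whether 50 µM tianeptine enlarges AMPA EPSCs in these cells.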